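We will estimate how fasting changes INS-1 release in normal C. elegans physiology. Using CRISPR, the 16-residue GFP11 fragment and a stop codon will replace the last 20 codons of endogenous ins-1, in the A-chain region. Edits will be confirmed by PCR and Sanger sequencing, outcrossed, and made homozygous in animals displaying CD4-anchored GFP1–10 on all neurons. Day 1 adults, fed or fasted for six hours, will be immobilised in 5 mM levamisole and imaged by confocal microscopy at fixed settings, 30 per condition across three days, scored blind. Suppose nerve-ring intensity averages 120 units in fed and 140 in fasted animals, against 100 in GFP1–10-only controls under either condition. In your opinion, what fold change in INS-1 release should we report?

Subtracting background gives us 40 over 20, or twofold. But what molecule are we counting? Insulin-family peptides fold around disulfides that require the short A chain's cysteines. Replacing the last 20 residues removes most of that chain, including essential cysteines, so the native fold cannot form. We should expect much of the product to be retained or degraded in the ER. Whatever escapes can still fluoresce, because GFP11 complementation doesn't need folded insulin.

Could that defect cancel between fed and fasted animals? Only if the mutant's escape stayed proportional to normal INS-1 release. Yet fasting changes translation, autophagy and protein quality control, and our whole effect is just 20 units. Our homozygotes also lack functional INS-1, which itself participates in responses to food deprivation. The GFP1–10-only control corrects neither problem.

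We therefore can't report any fold change in normal INS-1 release. We have a doubling of background-subtracted reporter signal in a probable ins-1 null. We should redesign the tag to preserve both chains, all cysteines and the processing sites, then confirm normal ins-1-dependent behaviour, such as salt-starvation learning, and unc-31-dependent signal before repeating the comparison.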